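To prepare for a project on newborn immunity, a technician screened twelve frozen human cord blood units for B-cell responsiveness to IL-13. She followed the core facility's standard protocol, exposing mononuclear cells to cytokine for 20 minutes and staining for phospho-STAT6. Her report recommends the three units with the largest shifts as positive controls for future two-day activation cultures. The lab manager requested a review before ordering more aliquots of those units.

The screen shows that these units can begin signaling, but a positive control for activation has to carry the response through. Human donors vary in their expression of IL-13Rα1-LOR1a, a shortened receptor that allows early STAT6 phosphorylation while dampening the later output of the full-length form. A unit rich in it could pass this screen and then fail as a control. Checking receptor levels by surface staining would miss the problem, since both forms are detected.

The order should wait until the units have been compared on CD23 induction, as follows.

First, she should obtain B cells from each thawed unit by negative selection. With a few units, she should try a range of doses and read them after one and two days. Where CD23 positivity is nearly complete, a smaller dose or background-subtracted median fluorescence will separate the units better.

Second, she should grow each unit's cells in matched wells, one without cytokine and one with IL-13, taking 20 ng/mL and about 24 hours as starting conditions. Both are then stained for viability, CD19 and CD23.

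Third, she should calculate the percentage-point gain in CD23-positive live B cells over the untreated well and recommend the units with the greatest gains. This is the essential change. The comparison must use cells cultured equally long, because initial CD23 is variable and can be lost quickly after plating.

Fourth, she should retain phospho-STAT6 as a diagnostic, read at 30 minutes in its own aliquot and charted against the gain. Good phosphorylation with a small gain suggests trouble downstream. Absence of both raises the possibility of poor recovery from freezing.

Finally, she should retest the strongest and weakest units from fresh vials. Conflicting readouts can be explored with RT-qPCR assays that distinguish the two receptor transcripts, using RNA taken at the CD23 reading because their proportions change over time in culture.

The supporting donor data are thin, and cord blood may behave differently from adult blood. Her chart will show whether the two assays actually favor different units.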